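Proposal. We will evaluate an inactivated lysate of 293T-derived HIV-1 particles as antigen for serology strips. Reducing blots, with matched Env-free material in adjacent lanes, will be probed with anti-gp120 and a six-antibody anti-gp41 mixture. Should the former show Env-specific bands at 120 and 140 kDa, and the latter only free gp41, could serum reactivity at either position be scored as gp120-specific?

Review. Host proteins would be most readers' first objection, but the Env-free lanes address that. My concern is the reliance on one reagent to find a sequence both before and after processing. Recognition depends on local features that need not be available in both states. In glycobiology, cells can lose all binding of antithrombin, a probe for a particular sulfate modification, while keeping most of that modification in arrangements it ignores.

Likewise, though nobody knows why, an anti-gp41 mixture can detect free gp41 well and miss uncleaved gp160, which can migrate near 140 kDa. Serum antibodies binding the gp41 portion of that band would be credited to gp120.

The proposed result would therefore justify only the labels "gp120" and "putative uncleaved gp160". Please confirm that the strain has the 2F5 epitope, in the membrane-proximal external region, and probe with that antibody at 2 µg/ml beside a comparable amount of known gp160. Add a complete PNGase F digest, read with anti-gp120. Specific 2F5 staining of just the upper band, however weak, together with products near 60 and 90 kDa, would support scoring that position as precursor.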